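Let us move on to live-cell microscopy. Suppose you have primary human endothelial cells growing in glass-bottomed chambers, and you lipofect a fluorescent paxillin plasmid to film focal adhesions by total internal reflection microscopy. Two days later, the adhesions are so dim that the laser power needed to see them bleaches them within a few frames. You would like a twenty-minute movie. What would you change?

Change how the cells respond to DNA. Their innate sensors probably suppress your transgene, which is why adding plasmid often disappoints. Use only 2.5 µg per million cells, and add the TBK1/IKKε inhibitor MRT67307 at 5 µM with the complexes, in complete medium. Rinse at four hours and, crucially, put the inhibitor back. Remove it at twenty-four hours and film a day later. Expect around four or five times more protein overall. That figure comes mainly from blots, so check individual cell brightness against a chamber transfected without the drug.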